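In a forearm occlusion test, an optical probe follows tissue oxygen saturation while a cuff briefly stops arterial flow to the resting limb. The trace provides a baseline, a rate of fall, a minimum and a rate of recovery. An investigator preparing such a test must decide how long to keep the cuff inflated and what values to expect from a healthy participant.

Both decisions depend on the oximeter. Healthy young forearms lose about 11 percentage points per minute on the continuous-wave INVOS 5100C. On the time-domain hDOS, over brachioradialis with 2.5 cm separation and about 4 mm of fat, the initial loss is about 4. Recovery is also slower, at about 1 point per second. Timings and thresholds therefore do not transfer. Scattering assumptions may bias the continuous-wave reading, or skin and fat may dilute the time-domain signal, but neither explanation is established.

Choose reference values obtained with your instrument, probe geometry and muscle. To use any others, first test a few volunteers for 3 minutes at 50 mmHg above systolic pressure, checking that the finger pulse vanishes. Compare first-minute slope, minimum and recovery with the reference, ideally remeasured on its own device at the same site half an hour later. Retain values that agree within the spread among volunteers, and otherwise substitute your own.

When you only need to show the fall and rebound, or are retesting the same people with an unchanged device, site and protocol, proceed without correction.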